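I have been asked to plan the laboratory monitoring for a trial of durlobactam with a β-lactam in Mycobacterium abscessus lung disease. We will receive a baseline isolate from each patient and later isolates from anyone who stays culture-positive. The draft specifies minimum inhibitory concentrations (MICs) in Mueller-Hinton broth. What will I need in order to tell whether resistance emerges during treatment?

I should add agar dilution whenever we suspect resistance. In type strain derivatives, losing PonA1 lifts the MIC of durlobactam alone over sixteenfold on 7H10 agar at five days, yet no more than twofold in 7H9 broth at three. That could reflect drug diffusion or physiology on a surface, or just as plausibly the medium or the extra days. Our patient isolates, broth and drug combination may behave differently, but a plate is cheap.

I'll prepare 48-well 7H10 plates with doubling durlobactam concentrations from 1 to 128 mg/L and drug-free wells, keeping the partner drug consistent between formats. I'll spot 15 µL of baseline, suspect and type strain cultures at OD600 0.05, incubate at 37 °C and read visible growth on day five. A repeatable fourfold rise seems a sensible flag, without being a clinical breakpoint or a forecast of response.

Before rewriting our routine, I'll run one baseline and suspect pair in duplicate in both formats, reading on days three and five. If broth also rises at least fourfold, it suffices for that isolate and reading time. Meanwhile, I won't clear any suspect isolate on broth alone.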